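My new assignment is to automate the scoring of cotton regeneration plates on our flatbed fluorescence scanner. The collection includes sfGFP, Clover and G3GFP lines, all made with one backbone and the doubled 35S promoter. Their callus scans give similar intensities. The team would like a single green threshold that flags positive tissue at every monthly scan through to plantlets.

I cannot calibrate this on callus alone. G3GFP pales during somatic embryogenesis while sfGFP and Clover hold up, so one threshold could discard real transformants. Doubled 35S can remain strong in four-month embryos, making the variant my first suspect for any fading. Since the evidence covers one cultivar, I will scan stage-matched embryos from several independent lines per variant at fixed settings, subtract empty-vector background and divide by sfGFP. Any variant whose ratio falls consistently from its callus value needs replacing, or PCR confirmation before we reject anything.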